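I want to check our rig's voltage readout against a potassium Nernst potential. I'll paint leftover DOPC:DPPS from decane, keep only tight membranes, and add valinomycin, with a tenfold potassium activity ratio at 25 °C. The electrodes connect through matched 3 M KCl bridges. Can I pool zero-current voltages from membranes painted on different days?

Junction potentials would be most people's worry, but your concentrated bridges keep them small.

You are also applying a mixture from a solvent that holds one component poorly, which can make the product differ from the recipe. DPPS does dissolve badly in decane, so some membranes may fail and others may be depleted. In a study of chain packing, that would force you to deposit the lipid from water and add decane afterwards.

It can only bias a result that depends on composition, however. Lipids can alter how much current valinomycin carries, but a tight, potassium-selective membrane reaches zero current at a voltage set by temperature and the activity ratio. Paint as usual and pool the days, counting each membrane once. Compare the mean with about 59 mV, negative on the side with more potassium.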